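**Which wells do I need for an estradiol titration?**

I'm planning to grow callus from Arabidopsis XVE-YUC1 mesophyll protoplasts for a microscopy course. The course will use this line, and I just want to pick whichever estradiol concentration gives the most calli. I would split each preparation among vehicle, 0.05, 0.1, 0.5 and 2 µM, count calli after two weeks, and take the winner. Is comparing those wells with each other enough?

**Best answer**

Yes, that comparison answers your question.

Wild type becomes necessary when someone asks whether this transgene improves callus formation. Uninduced XVE-YUC1 protoplasts already form callus more often than wild type, so treating them as a negative control hides a gain. You, however, have settled on the line and are choosing its best dose. All your treatments share the same baseline, whatever produces it, and wild-type counts could not change which one yields the most.

Here is how to run it.

1. Make one well-mixed protoplast suspension, count the viable cells, and dispense the same number into every well. Mix gently as you go, because protoplasts settle.
2. Prepare a separate estradiol stock for each concentration so that every well receives equal solvent. Stocks at 1,000 times the final concentration give 0.1% DMSO. Add DMSO alone to the vehicle wells.
3. Assign several wells to each treatment and scatter them across the plate, so that no dose sits only along an edge.
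4. Dose all wells on the same schedule, using the medium and timing that you will use for the course.
5. On day 14, count calli using one size threshold, ideally without seeing the treatment labels. Divide each count by the number of viable cells plated.
6. Repeat with independent preparations. Average the replicate wells and compare doses within each preparation, since overall yield can vary between isolations.
7. Rank the treatments, keeping vehicle as a real candidate. If it does as well as any estradiol dose, you can save yourself the addition.

Describe the outcome in your course notes as the best tested concentration for this line under your conditions. Go ahead with the titration you proposed, and adopt the lowest dose that consistently gives the top yield.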